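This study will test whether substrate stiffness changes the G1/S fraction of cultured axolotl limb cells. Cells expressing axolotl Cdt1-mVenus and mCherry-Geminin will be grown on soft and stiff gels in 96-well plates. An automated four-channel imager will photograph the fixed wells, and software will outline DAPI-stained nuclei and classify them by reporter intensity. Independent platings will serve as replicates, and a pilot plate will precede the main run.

Classification will not rely on reporter intensity alone. In cultured axolotl cells, these probes are both present at G1/S and also from G2/M through mitosis, and software reading only their colors would merge the two groups.

Because outcomes differ across laboratories, the pilot will establish our own pattern. We will review early mitoses by eye and measure integrated DAPI. If those mitoses are mCherry-only and double-positives have near-G1 DNA, all double-positives will count as G1/S. An inconclusive pilot will lead to the designation "G1/S or G2/M."

If early mitoses are double-positive, or some double-positives contain twice the DNA of mVenus-only nuclei, we will add an EdU pulse spanning G2 plus M and read it in the far-red channel. We will start at 24 hours, trying longer if mitoses lack label, or shorter, while still spanning G2 plus M, if many mVenus-only nuclei have it.

Mitoses will be tallied separately, and labeled double-positives will be reported as probable G2/M. The endpoint compared between gels will be unlabeled double-positive nuclei divided by all scored nuclei.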